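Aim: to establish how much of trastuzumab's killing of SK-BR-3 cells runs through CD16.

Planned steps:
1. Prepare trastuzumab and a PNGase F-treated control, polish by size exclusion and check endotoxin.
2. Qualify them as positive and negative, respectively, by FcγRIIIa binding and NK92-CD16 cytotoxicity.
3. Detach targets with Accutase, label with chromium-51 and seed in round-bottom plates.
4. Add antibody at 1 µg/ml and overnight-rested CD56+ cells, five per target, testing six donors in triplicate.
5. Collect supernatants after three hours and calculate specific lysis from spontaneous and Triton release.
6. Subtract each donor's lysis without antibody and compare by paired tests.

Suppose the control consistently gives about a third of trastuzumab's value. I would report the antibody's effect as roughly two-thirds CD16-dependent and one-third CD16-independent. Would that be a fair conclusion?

Chromium appears in the supernatant when target membranes break, so we need something that could make the deglycosylated antibody rupture cells within three hours. Blocking HER2 signalling slows growth over days and is a poor candidate. Natural killing is already subtracted for each donor. Size exclusion should remove aggregates and most PNGase F, and endotoxin has been checked. Any Accutase damage to HER2 would affect both arms.

A real CD16-independent route is possible, perhaps through CD32 on some NK cells or through contaminating monocytes. However, neither is an obvious source of substantial, rapid killing across six CD56-selected preparations.

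Now suppose every bit of antibody-driven killing runs through CD16. Could we still see a third remaining? We could if the control retains a little glycosylated antibody or weak receptor affinity. SK-BR-3 cells carry very dense HER2, allowing many weak contacts to add up, and 1 µg/ml is, as a rough estimate, tens to hundreds of times the concentration needed for half-maximal killing. With intact trastuzumab on its plateau, a severely weakened antibody could still give a sizeable fraction of its lysis.

The qualification step counts against this, but does not exclude it. A binding assay can miss interactions that only matter on a crowded cell surface. NK92-CD16 killing is a better check, yet that line differs from primary cells in receptor density, signalling and activation threshold. A control that is negative there need not be silent with donor cells, and nothing in the donor experiment directly interrupts CD16.

I would not report the split yet. I would make one addition, testing both antibodies and the no-antibody wells with a CD16-blocking Fab or a matched irrelevant Fab, using fragments to avoid triggering the receptor. If the residual killing disappears, it was CD16-dependent too, and only killing that survives saturating blockade supports an independent route. I am fairly confident that the present reading risks understating CD16's role, since it shows only that deglycosylation removes about two-thirds of the effect at this dose.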